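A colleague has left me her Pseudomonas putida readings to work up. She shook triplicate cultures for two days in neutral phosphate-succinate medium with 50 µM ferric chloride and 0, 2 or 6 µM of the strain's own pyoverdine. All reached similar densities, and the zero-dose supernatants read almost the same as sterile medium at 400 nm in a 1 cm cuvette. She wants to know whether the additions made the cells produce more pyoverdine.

Could the iron source mislead me? That happens when ferric chloride leaves untreated cells iron-limited and making abundant pyoverdine, so that an addition delivers iron and appears inhibitory. Her untreated cultures grew and made essentially none. The baseline is already repressed, and repeating the work with ferrous sulfate would correct nothing.

I'll analyze the readings as they stand. I'll divide each blank-corrected absorbance by 0.019 to get µM, subtract the added dose, and compare with the zero-dose group. A net increase beyond replicate scatter means that the additions stimulated synthesis.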